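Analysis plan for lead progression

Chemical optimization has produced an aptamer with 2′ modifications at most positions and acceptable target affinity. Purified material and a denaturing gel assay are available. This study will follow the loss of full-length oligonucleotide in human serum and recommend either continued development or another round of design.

A quick verdict from one serum and a 24-hour threshold could discard a useful lead or promote a weak one. The serum's nuclease activity alone can move the half-life by over an order of magnitude.

The primary endpoint will therefore be R, the lead's half-life divided by that of a clinically validated comparator in the same serum. We will use pegaptanib oligonucleotide with matching PEG status and, where feasible, matching ends.

Both will be incubated concurrently at 37 °C, at equal concentration and serum fraction, in at least three separate, non-heat-inactivated human sera. Sampling will cover a prequenched zero, 5, 15 and 30 minutes, and 1, 2, 4, 8 and 24 hours. Fitting intact fractions to exp(−kt) will give half-lives of 0.693/k, with lower bounds reported when most material survives.

Progression requires R ≥ 1 in the most reactive serum, adequate lifetime in ordinary sera, and preserved binding. Reproducibly lower ratios trigger redesign. Because this criterion is provisional, marginal outcomes will be repeated. Circulation time requires separate in vivo work.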